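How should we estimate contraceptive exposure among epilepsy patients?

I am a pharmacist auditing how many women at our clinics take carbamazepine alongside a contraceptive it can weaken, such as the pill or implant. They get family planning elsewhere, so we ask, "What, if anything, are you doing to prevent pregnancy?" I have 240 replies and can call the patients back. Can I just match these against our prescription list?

Call everyone back and ask about each contraceptive by name, with a short description, before you do the matching. Start with your original question, tied to the past month, and then go through whatever she did not mention. A woman who answered "nothing" or "condoms" still needs to hear, "Do you have an implant, one or more small rods under the skin of your arm?"

You might expect this to turn up little besides withdrawal and calendar counting. However, it can uncover substantial modern use, and in some populations implant and injectable reports double. Counting all methods, the modern increase can be as large as the traditional one. Counting only each woman's most effective method, expect it to be larger. The reasons are untested, though an old implant may not feel like something she is "doing."

Put volunteered and prompted replies in separate columns, retain every method, and calculate the exposed share from each version.

Experience elsewhere is mixed, and your patients may differ from survey respondents. See how much your own count moves, and confirm new reports with dates or family planning cards.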